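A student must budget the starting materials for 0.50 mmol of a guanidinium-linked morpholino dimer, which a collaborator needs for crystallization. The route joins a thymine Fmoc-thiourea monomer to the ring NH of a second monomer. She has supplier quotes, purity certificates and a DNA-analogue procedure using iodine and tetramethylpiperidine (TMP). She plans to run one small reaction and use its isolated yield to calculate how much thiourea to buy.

**1. Why would her plan inflate the order?**

Although hindered, TMP competes with the secondary morpholino amine for the carbodiimide. She would be buying monomer to make TMP adducts.

**2. What should she run instead?**

She should replace TMP entirely with N-ethylmorpholine, starting at 10–20 equivalents. This tertiary base gives no stable adduct, and using plenty increases the yield without cleaving Fmoc.

**3. How much thiourea should she then buy?**

She should confirm the dimer's mass, divide 0.50 mmol by the revised reaction's fractional isolated yield, and allow a margin for scale-up.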